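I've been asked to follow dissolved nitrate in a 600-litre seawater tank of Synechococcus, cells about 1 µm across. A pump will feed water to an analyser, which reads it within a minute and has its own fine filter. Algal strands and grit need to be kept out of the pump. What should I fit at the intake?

Uptake by cells after sampling is the obvious concern, but a minute leaves little time for it.

I will be cleaning a sample before measuring it, and cleanup can carry off the target. An acetone wash meant to remove milk fat can strip fluorinated pollutants from the magnetic particles holding them. Similarly, 20 µm polymer cartridges can cost a third or more of 1 µm cells, probably by trapping them among fibres, which is why cell collectors start at 35 µm and measure recovery.

That loss needs a target that the fibres can hold. Mine is a dissolved ion, which travels through polypropylene with the water, and I'm not collecting the cells. I'll fit an ordinary 20 µm pleated cartridge, flush it as usual and start the readings.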